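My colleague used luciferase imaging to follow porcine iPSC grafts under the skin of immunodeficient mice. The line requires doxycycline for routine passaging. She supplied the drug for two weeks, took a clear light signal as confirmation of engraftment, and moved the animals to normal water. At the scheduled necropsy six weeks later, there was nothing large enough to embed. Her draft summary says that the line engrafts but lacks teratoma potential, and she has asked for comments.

That conclusion may be a false negative. Light confirms living cells, but those cells can still rely on their transgenes and regress without induction. Repeat with doxycycline continued until the mass physically measures almost 10 mm, allowing some seven weeks and observing humane endpoints. Follow with only seven drug-free days, checking diameter daily and ending early at half the starting value or 5 mm. Donor-derived markers of all three germ layers can be present by then. These intervals derive from just one line, so confirm the pace with calipers.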